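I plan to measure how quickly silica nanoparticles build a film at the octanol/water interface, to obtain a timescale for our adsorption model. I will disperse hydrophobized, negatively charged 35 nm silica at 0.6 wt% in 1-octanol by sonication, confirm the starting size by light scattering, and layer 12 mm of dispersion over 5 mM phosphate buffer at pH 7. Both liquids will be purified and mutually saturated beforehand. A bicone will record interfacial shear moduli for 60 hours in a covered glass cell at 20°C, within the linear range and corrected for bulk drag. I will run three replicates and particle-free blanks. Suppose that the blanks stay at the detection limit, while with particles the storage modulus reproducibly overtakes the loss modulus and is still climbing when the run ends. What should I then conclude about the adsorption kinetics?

Sixty hours is very long compared with the time these particles need to reach the interface. At 0.6 wt%, the volume fraction is about 0.0025, so a layer of dispersion only ten microns deep holds enough for a monolayer. With octanol roughly eight times as viscous as water, a 35 nm particle diffuses that far in about a minute. An electrostatic barrier could slow attachment greatly, but the modulus alone would not show that this is happening.

The flat blanks argue against contamination from the liquids or instrument drift. Mutual saturation and the cover should remove most solvent transfer and evaporation, and staying in the linear range makes it unlikely that the bicone is building the structure. I would therefore believe that the particles form something elastic at or near the interface.

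But I have put the dispersion on top, and silica is much denser than octanol. Single particles would settle only about 20 microns during the run, which is negligible. Loose clusters a micron across could fall millimeters, however, and the 12 mm column holds over a thousand monolayers' worth of silica. Slow aggregation of even a small fraction, perhaps encouraged by dissolved water or contact with the buffer, could keep feeding a sediment onto the interface. The bicone would register that as a stiffening film.

Nothing in my plan excludes this. Light scattering establishes only the starting size, the blanks contain nothing that can settle, and sedimentation would reproduce well across replicates. The drag correction assumes uniform bulk liquids, so it would not remove a thin deposit. An adsorbed layer could also stiffen through rearrangement without gaining any particles. I cannot tell which process dominates, but I am quite sure that the crossover does not identify a particular coverage, and a curve without a plateau gives no final value to scale against.

I would report the crossover only as the time at which the interfacial region becomes mainly elastic in this geometry and at this frequency, and keep it out of the adsorption model. Before interpreting it further, I will repeat the run with half the depth of dispersion at the same concentration. Adsorption and aging should barely notice that change, so weaker late growth would point to settling.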